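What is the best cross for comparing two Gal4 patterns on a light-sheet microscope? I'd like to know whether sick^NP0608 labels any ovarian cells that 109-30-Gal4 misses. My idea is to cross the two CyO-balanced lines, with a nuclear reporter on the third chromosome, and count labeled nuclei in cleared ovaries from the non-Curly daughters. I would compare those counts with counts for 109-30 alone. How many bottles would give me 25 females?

Most people would start by assuming that a third of the adults will be non-Curly and ordering bottles to match. With these lines, that class will be scarce or absent. Despite its uninformative name, 109-30-Gal4 is also an insertion in *sickie* (*sick*), and it does not complement the lethal sick^NP0608 allele. This has had only a brief report, so a stray survivor is possible, but extra bottles are no dependable way to get 25.

Whenever you want an enhancer trap opposite another insertion, look up its host gene and run a small cross before scaling up. Count the wing classes from the two balanced parents. If the combination were fully viable, the probability of getting only Curly flies among n adults would be (2/3)^n, so score enough to make that unlikely.

Fortunately, comparing patterns doesn't require both drivers in one animal. Cross each separately to your nuclear reporter, clear and image the ovaries under the same conditions, and compare which cell types and regions are labeled. Set up those two crosses instead.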